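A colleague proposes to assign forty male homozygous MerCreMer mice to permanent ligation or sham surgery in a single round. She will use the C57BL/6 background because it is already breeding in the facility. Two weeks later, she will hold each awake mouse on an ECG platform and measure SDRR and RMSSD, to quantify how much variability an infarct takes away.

All forty mice could go toward a null result. With restraint, this line shows little loss of variability on C57BL/6, although its 129/Sv hybrids fall around 60–80% below unoperated mice. Since the outcome varies among labs, she should first compare infarcted and sham animals from her colony, using old traces or ten-minute recordings on day 7. If variability clearly declines, I would approve the plan. If an adequately sized comparison with confirmed infarcts shows no decline, she should pilot C57BL/6 × 129 F1 hybrids alongside shams, ligating at least twice the number she needs, because about half will die.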